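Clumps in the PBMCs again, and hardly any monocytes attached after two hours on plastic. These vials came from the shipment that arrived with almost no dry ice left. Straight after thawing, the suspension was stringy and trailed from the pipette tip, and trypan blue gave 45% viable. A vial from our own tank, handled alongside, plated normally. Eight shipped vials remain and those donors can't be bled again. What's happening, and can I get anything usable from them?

The shipment most likely warmed, killing many cells. Their released DNA makes the strings and traps surviving monocytes. Your normal control vial argues against a handling problem. You can probably recover some cells, but expect low yields.

Keep the remaining vials in vapor phase nitrogen and test a rescue on the least valuable. Thaw quickly at 37°C and dilute dropwise into 10 mL of warm RPMI with 10% serum and 100 µg/mL DNase I. Avoid EDTA, since DNase needs divalent cations. Spin at 300 g for 10 minutes, resuspend gently in DNase medium and leave for 15 minutes at room temperature. Once the strings dissolve, wash, filter at 70 µm and count.

Stain an aliquot for CD14 and viability. If live monocytes remain, use CD14 beads, since stressed cells adhere poorly. If they are scarce, skip purification and consider a flow readout on whole PBMCs. Dead cell removal costs yield, so use it only if essential.

If that vial fails, hold the other seven for lymphocyte work or donor DNA, and save pellets either way. Flag this shipment in your analysis, because survivors may not function normally.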